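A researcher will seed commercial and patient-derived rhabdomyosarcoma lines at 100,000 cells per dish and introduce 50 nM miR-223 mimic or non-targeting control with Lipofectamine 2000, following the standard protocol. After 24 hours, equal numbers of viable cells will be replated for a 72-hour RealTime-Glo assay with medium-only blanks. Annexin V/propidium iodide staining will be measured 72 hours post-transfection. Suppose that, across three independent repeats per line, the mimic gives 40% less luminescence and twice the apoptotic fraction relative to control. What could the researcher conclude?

If I imagine this result misleading despite clean controls, I first suspect the dose. A 50 nM mimic can far exceed natural miR-223 levels and repress weak targets, which a non-targeting sequence cannot reveal. That limits claims about endogenous miR-223, but leaves the effect of overexpression intact. Lipid toxicity and competition for the silencing machinery should be broadly shared by the control.

Next I wonder about the readout. RealTime-Glo measures reducing capacity, so a metabolic shift could dim it without any loss of cells, and medium blanks would look fine. But I would need 40% less activity per cell, plus a separate explanation for the doubled Annexin V fraction. Real growth loss and death explain both more simply. Replating equal viable numbers also largely removes unequal early losses, although the luminescence endpoint falls a day after the staining.

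I would conclude that the miR-223 mimic reduces viable cell growth and promotes apoptosis in these rhabdomyosarcoma lines, consistent with a tumour-suppressive effect when overexpressed. The data would not show that apoptosis explains the whole 40% drop, or that miR-223 does the same at its natural level.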